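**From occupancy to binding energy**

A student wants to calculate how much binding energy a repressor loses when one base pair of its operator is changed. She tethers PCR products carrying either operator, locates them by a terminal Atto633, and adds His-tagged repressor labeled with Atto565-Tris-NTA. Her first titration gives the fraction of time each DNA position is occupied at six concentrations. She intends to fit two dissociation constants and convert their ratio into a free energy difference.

Occupancy is recorded whenever the protein's label lingers at a DNA position, whatever holds it there. Atto633 reportedly attracts Atto565-Tris-NTA, which could make the operators look alike and shrink the energy difference. Off-target subtraction misses these events, and bleaching leaves potentially sticky remnants.

Before fitting, remake both templates with a unique restriction site about six bases from the labeled primer's 5′ end. Map, digest, wash, and exclude spots still fluorescent, then titrate against the saved positions. The evidence for sticking is only qualitative, so gauge it by comparing cut and uncut mutant DNA.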